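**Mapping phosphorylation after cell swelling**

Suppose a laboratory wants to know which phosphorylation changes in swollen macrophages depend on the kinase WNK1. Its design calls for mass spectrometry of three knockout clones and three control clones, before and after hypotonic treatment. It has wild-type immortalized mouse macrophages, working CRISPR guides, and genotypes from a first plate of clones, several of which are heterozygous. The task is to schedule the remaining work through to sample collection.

The schedule depends chiefly on the choice of parent line. WNK1 helps restore intracellular chloride and potassium, and without it, ion loss favors NLRP3 inflammasome activation. Nulls in an ordinary immortalized line probably die by pyroptosis as they expand. Cloning earlier or saving slow colonies leaves that pressure in place. Heterozygotes cannot stand in for nulls, since one allele still restrains NLRP3.

First, decide whether the question involves the inflammasome. Signaling to ion transporters can usually be studied without it.

Second, obtain immortalized macrophages lacking NLRP3, ASC or caspase-1. Alternatively, disrupt one of these yourself and verify that LPS followed by nigericin no longer releases IL-1β.

Third, introduce lentiviral Cas9-GFP with guides to Wnk1 exon 1, sort fluorescent cells, and grow single clones.

Fourth, screen 30–40 clones. If a fraction p are null, the probability of at least one among n is 1 − (1 − p)^n, and the expected number is np. A planning value of 0.2 predicts six to eight, comfortably above the three required.

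Fifth, confirm each candidate by sequencing and immunoblotting, using a gradient gel and overnight cold transfer for this large protein. Draw control clones from the same deficient parent, so that inflammasome status does not confound the comparison.

Finally, monitor LDH release or propidium iodide uptake during hypotonic treatment to establish that the samples come from intact cells.

If inflammasome signaling belongs in the map, immortalize macrophages from floxed Wnk1 mice carrying CreERT2 and grow all the material before deletion. Give 4-hydroxytamoxifen for 48 hours at a dose set by immunoblot, then harvest promptly alongside treated controls. Primary macrophages from homozygous floxed LysM-Cre mice are another source.

Evidence for the cloning barrier is limited, and it may apply only to immortalized cells or long culture. Recalculate p from the first screen before booking the spectrometer.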